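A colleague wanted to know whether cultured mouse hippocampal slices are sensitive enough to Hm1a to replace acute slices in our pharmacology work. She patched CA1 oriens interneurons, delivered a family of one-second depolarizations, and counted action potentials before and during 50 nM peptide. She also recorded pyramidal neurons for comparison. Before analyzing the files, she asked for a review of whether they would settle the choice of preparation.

These files could reveal a response, but unchanged counts would be no reason to reject the cultures. Prolonged somatic depolarization can miss sodium channel activation that is obvious when a synaptic input only just reaches threshold.

She should add recordings near −60 mV, with blockers omitted and holding current within 50 pA. For every neuron, she should find a Schaffer collateral stimulus that succeeds on four to six of ten trials at 1 Hz. She must then retain that exact intensity during Hm1a and subtract baseline spike probability from the new value. Starting halfway leaves room for a small voltage gain to recruit many failures. Ten trials will support group averages only.

The pyramidal neurons also deserve analysis as likely responders. In acute wild-type CA1, both they and oriens interneurons should fire more reliably to single shocks, even with inhibition working.

Whether this carries over to cultures is uncertain. She can check by running acute juvenile slices alongside them, with vehicle controls for drift and field recordings for changes in input.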